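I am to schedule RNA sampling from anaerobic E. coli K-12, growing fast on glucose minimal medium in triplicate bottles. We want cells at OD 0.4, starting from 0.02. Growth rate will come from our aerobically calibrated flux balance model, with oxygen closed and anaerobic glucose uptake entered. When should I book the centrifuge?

My timetable rests on constants from another regime, and those pull predictions toward where they were measured. Timings from all-DNA strand exchange similarly run about tenfold too fast for peptide nucleic acid, a DNA mimic, probably partly because it binds harder.

My inherited constant is ATP maintenance. If it is too high, I will predict slow growth, arrive late and harvest overgrown cells.

The aerobic total, about 70 mmol ATP/gDW/h in fast growth, needs replacing with the anaerobic one, about 20 and nearly flat across growth rates. I'll set the growth-associated cost near zero and the non-growth-associated cost near 20, then calculate ln(20)/growth rate. Other labs' results vary, so I'll check one pilot growth curve before booking.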